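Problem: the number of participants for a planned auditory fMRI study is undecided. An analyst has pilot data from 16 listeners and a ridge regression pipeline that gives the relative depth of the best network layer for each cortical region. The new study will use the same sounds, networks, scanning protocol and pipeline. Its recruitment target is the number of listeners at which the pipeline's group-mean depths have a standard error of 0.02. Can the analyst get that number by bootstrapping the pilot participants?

Yes, the ordinary bootstrap is the right tool here.

A bootstrap misleads when its narrow interval is taken to show that a region is firmly tied to a layer, however similarity is measured. In human auditory fMRI, group-averaged assignments from regression and from representational similarity analysis each replicate closely but agree only weakly with each other. Resampling under one metric cannot reveal that, so claims about which layer a region resembles need both.

This recruitment target, however, is defined by the sampling error of one fixed pipeline, which the new study will reuse. That is exactly what the bootstrap measures. A second metric would estimate a different quantity and would not alter this calculation.

To fix the sample size, proceed as follows.

1. Run the pipeline on each pilot listener. Choose each voxel's layer by cross-validated, noise-corrected explained variance, take the median within each region, and express it as a depth from 0 to 1.
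2. Draw 16 listeners with replacement, keeping all of each listener's depths together, and calculate the group means that the study will report.
3. Repeat the draw many times. The standard deviation of each mean across draws is its pilot standard error, s.
4. Because the standard error of a mean falls with the square root of the sample size, calculate the required number as n = 16 × (s / 0.02)², rounded up. If s were 0.03, for example, you would need 36 listeners.
5. Do this for every mean covered by the target, and take the largest n. Allow for the scans that you normally lose to head motion or withdrawal.

In the protocol, describe the target as the precision of regression-based depth for these sounds and networks. Then recruit the number that the calculation gives.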